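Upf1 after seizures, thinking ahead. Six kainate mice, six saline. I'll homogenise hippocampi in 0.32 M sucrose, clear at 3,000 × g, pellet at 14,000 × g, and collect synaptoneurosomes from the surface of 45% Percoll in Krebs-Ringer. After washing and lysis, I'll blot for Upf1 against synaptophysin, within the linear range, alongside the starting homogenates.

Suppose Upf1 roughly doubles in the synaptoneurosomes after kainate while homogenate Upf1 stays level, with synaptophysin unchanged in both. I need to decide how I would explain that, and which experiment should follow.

Level homogenate Upf1 argues against an overall increase in the protein, and steady synaptophysin means the ratio has not risen through a shrinking denominator. A larger share of the existing Upf1 is being recovered with synapses. If that pool is a small part of the total, it could double with little depletion elsewhere.

Could this be Upf1 from other compartments? It is mostly cytoplasmic, and these preparations always carry some glial and other membranes. However, the first spin removes nuclei, soluble Upf1 largely stays in the 14,000 × g supernatant, and flotation and washing reduce it further. Both groups get the same handling, and shared carry-over would shrink a real fold change. To create one, kainate would have to increase carry-over considerably: if contaminants supplied, say, a quarter of the control signal, they would need to rise fivefold. Nothing here points to that, so redistribution is the best working explanation.

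The blot cannot say which side of the synapse gains Upf1, or whether it arrives by transport, is retained longer or is made locally. Location is the thing to establish first.

I would explain the result as seizure-associated enrichment of Upf1 at synapses without a change in total abundance. Next I will immunostain sections from kainate and saline mice at the same time point for Upf1, PSD-95 and synaptophysin, and quantify Upf1 per synapse blind to treatment, expecting an increase after kainate.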